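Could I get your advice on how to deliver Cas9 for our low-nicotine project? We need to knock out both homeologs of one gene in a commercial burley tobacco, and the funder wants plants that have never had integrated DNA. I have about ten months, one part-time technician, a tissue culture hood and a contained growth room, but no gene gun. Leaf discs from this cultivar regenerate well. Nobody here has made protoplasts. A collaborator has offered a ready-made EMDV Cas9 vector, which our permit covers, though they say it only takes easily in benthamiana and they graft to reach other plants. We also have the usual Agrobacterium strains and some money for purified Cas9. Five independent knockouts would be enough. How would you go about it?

I'd use the EMDV vector, graft benthamiana onto burley rootstocks, inoculate the benthamiana, and regenerate from infected burley leaves. It is an RNA virus with no DNA stage, and this route uses the tissue culture you already have working. Confirm first that the funder accepts it, since the vector is usually launched with Agrobacterium in benthamiana. Passaging by sap keeps your burley a step removed from that.

Spend the first two months sequencing both homeologs in your cultivar and getting two guides against shared early coding sequence into the vector. Ask the collaborator to do the cloning and launch if possible, and practise grafting meanwhile.

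In month three, cleft graft about 20 healthy benthamiana tips onto six to eight week old burley, keeping several burley leaves and their buds. Tobacco tends to edit much better as the rootstock, probably because it gets more thoroughly infected. Keep the grafts covered and shaded for a week at about 24°C, then vent gradually and rub fresh infected sap onto two leaves per scion. Rub inoculate a few burley seedlings too, as success would save a step. About five weeks later, check young, symptomatic leaves on the burley side shoots by RT-PCR and sequence each homeolog separately.

Put the best edited leaves on MS with 1 mg/L BAP and 0.1 mg/L NAA, without selection. Expect the fraction of edited shoots to be roughly half the leaf editing frequency, with fewer full knockouts, apparently because infected cells regenerate poorly. Aim to screen 100 to 150 shoots by month seven, keeping slow ones because the fastest are often unedited. Track their source explants so your five lines are independent, and look for frameshifts in all four alleles.

Root and self the best, including a few with three alleles hit. Regenerants may still carry virus, so confirm that the progeny inherit the edits and are free of virus and vector DNA. Seed by month ten is tight, so agree now whether confirmed regenerants count as delivery. Measure nicotine after topping, alongside regenerated controls.

If the rootstocks show no editing by the end of month four, switch to Cas9 ribonucleoprotein in protoplasts, ideally with an experienced lab. That is the better first choice if the funder rejects viruses, but slow to learn alone. Transient Agrobacterium delivery makes integration hard to exclude, and segregating out a transgene would fail the funder's condition.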